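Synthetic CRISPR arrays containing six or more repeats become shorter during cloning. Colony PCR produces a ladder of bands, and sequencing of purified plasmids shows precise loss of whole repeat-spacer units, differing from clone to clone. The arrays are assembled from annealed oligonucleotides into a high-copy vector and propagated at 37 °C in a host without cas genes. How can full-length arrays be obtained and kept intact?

Move the array to a low-copy vector, such as one with a pSC101 or p15A origin, and grow it at 30 °C in a recA strain such as NEB Stable or Stbl3. Precise loss of whole units suggests recombination or replication slippage between repeats. Slippage does not need RecA, so changing the strain alone may not suffice. Keep the array promoter repressed, pick small colonies, and harvest before cultures sit in stationary phase.

The oligos may also be misannealing through their repeats, producing short arrays from the start. Put the junctions within spacers, give each a unique four-base overhang, anneal each pair separately, and join them by Golden Gate or ordered ligation. Gel-purify the full-length insert if you ligate it first, and avoid overlap assembly across repeats.

Don't trust the colony PCR ladder, because even intact arrays can produce one. Screen by a digest that releases the insert, then confirm by whole-plasmid long-read sequencing. To separate the two causes, passage a full-length clone for a few days and digest again. New shorter bands mean instability in the host, whereas consistently short, uniform clones suggest faulty assembly.

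Freeze verified clones immediately and start each experiment from that stock. If deletions persist, split the spacers between two compatible plasmids with three or four repeats each, or use functional repeat variants to reduce sequence identity.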